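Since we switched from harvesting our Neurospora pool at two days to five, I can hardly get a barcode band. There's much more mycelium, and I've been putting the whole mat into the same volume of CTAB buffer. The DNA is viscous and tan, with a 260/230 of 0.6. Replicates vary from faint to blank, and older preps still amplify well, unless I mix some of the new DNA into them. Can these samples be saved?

Yes, very probably. The new DNA spoils a prep that otherwise works, so it carries a PCR inhibitor. Overloading the CTAB with older mycelium has most likely brought through polysaccharide, which explains the viscosity, and melanin or similar pigments, which explain the color.

First try 1:10 and 1:50 dilutions with BSA at 0.4 µg/µL in the reaction. Quantify by Qubit, since absorbance will mislead you here. Dilution is enough only if you still sample a few hundred genomes per barcode, at roughly 23,000 genomes per nanogram, so pool several reactions if necessary.

Otherwise, clean them up, testing part of one sample first:

- For polysaccharide, dilute the DNA until it pipettes easily, bring it to 0.7 M NaCl and 1% CTAB, and heat at 65 °C for 10 minutes. Extract with chloroform until the interface is clear, precipitate with 0.6 volumes of isopropanol at room temperature, and wash twice with 70% ethanol. Keep the salt above 0.5 M, or CTAB will precipitate your DNA.
- If color or inhibition remains, use an inhibitor removal column such as Zymo OneStep or Qiagen PowerClean Pro. Ethanol precipitation alone tends to bring the contaminants down again.

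Repeat your mixing test afterward. If the old DNA now amplifies in the mixture, the inhibitor is gone. If the cleaned sample still fails alone, check its concentration and run it on a gel. The fallback is to re-extract any frozen mycelium.

For future harvests, freeze-dry or grind the whole mat in liquid nitrogen, mix the powder thoroughly, and use about 100 mg wet or 20 mg dry per milliliter of buffer, with 1 to 2% PVP. Grinding everything first matters because a torn-off piece won't represent the pool. Go back to two days unless you need the longer selection.

Put all the samples you will compare through the same cleanup, and redo the faint PCRs, because their counts may come from very few templates.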